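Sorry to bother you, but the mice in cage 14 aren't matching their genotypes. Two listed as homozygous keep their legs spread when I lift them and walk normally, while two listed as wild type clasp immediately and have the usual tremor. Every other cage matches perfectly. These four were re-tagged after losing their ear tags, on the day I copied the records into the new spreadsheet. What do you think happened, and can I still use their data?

Almost certainly the four identities got swapped, either during re-tagging or when the records were copied. Two mismatches in each direction, confined to the re-tagged mice, would be very hard to explain biologically.

Take fresh ear biopsies from all four and genotype them with known controls, since the old DNA can't tell you which mouse is which now. Give each a permanent mark as you sample it, and hold off breeding from them. While you wait, compare the old records with the spreadsheet for shifted rows, including the other entries copied that day.

You can use data collected since re-tagging once the genotypes are confirmed, but don't reassign them by phenotype, because that would be circular. Earlier measurements are probably fine under their original IDs and genotypes if the original records are intact. The difficulty is joining the two periods, since genotyping won't distinguish two mice of the same genotype. Link them only if something independent, such as ear marks or distinctive weights, identifies each animal. Otherwise, leave those four out of analyses that follow individuals across that date, and record the correction.

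If the fresh genotypes do match the spreadsheet, have someone repeat both the sampling and scoring blind.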